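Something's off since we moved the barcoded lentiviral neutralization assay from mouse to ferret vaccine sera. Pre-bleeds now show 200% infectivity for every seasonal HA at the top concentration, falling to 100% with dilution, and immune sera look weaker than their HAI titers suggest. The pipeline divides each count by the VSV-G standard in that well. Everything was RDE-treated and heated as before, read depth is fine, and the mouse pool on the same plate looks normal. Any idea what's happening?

My best bet is that ferret serum is inhibiting your VSV-G standard. Ferret sera can neutralize VSV-G nonspecifically even after RDE and heating, while mouse sera generally leave it alone. Halving the denominator makes every HA read 200% and makes immune sera look weaker. If the animals received anything bearing VSV-G, antibodies could add to it after vaccination.

Titrate a few pre-bleeds against VSV-G and one HA pseudotype separately, reading luciferase, fluorescence or qPCR against no-serum wells. Include the mouse pool and an RDE-only blank. If VSV-G falls while HA stays flat, you have your answer. If HA rises instead, it is true serum enhancement, which calls for a matched naive ferret serum baseline. Raw read counts can't settle this, because sequencing only measures proportions.

Longer heating is unlikely to help, since the inhibition can survive an hour at 56°C. Instead, remake your barcoded standard with RdPro, a modified envelope from the feline endogenous retrovirus RD114. Sera may vary, so first check that it stays near 100% across dilutions of several pre-bleeds and immune sera, especially at the top concentration. If RdPro is unavailable or also inhibited, switch to a standard that serum can't affect, such as a fixed amount of barcoded DNA or RNA added at lysis, matching whichever you extract. If both envelopes fall, check for cytotoxicity or general inhibition too.

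For existing data, divide each immune curve by that animal's pre-bleed at the same dilution, or fit only dilutions where pre-bleeds are near 100%. Treat those titers as provisional until a few agree with single-pseudotype assays.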